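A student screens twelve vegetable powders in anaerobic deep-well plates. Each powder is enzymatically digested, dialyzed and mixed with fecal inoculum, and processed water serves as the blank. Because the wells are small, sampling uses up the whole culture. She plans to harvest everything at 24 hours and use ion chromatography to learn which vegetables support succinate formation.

Prepare a matching plate from the same mixtures and harvest it immediately after inoculation, so that every vegetable and the blank have starting values.

**1. What does the extra plate reveal that the blank cannot?**

It reveals succinate that arrived with each vegetable. Dialysis can leave small acids in a digest, and the blank contains no vegetable. Amounts may differ among powders, so carrot cannot stand in for parsnip.

**2. How should she combine the two plates?**

She should calculate (vegetable final − vegetable initial) − (blank final − blank initial). Suppose a vegetable goes from 6 to 4 mM while the blank stays at 1 mM. The final plate alone suggests a gain of 3 mM, although the culture lost 2 mM.

**3. Would close agreement among replicate wells let her omit the extra plate?**

No. Wells filled from one digest inherit the same acid and can agree on a wrong answer. Evidence on how much usually survives dialysis is sparse, so she can rely on endpoints only after measuring starting differences and finding them negligible.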